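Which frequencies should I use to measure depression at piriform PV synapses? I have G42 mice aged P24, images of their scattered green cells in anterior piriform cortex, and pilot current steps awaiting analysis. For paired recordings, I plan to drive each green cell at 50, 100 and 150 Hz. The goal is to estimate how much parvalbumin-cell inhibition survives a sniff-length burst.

The usual choice is to copy trains from neocortical G42 work, but that assumes the label identifies the same neuron everywhere. Where expression becomes scattered, the cell type may have changed too. Expect piriform G42 cells to have resistances near 450 MΩ and half-widths near 1.0 ms, and to reach only about 70 Hz during steps, slowing markedly as they fire. Even if brief pulses force faster spikes, you cannot assume you are testing typical PV synapses.

Use PV-Cre for your pairs. Locally, those cells are about 95% PV-positive and reach roughly 190 Hz. Your frequencies are reasonable starting points there, provided you verify every presynaptic spike.

The G42 description has little evidence behind it, all from young mice, and the cells' PV expression is unsettled. To check yours, stain for PV and compare counts and layers with PV-Cre. Patch green neocortical cells in the same slices to exclude poor tissue health. Finally, standardize intrinsic properties across both piriform groups and cluster with Ward linkage. If G42 stands apart, report its synapses separately.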